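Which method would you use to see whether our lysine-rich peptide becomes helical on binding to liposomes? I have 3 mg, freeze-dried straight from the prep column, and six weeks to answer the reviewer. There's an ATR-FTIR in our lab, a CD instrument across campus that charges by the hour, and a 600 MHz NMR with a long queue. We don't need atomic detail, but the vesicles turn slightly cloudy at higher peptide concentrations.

I'd use CD. It shows a coil-to-helix change directly, needs well under 1 mg, and works at concentrations low enough that you may avoid the cloudiness. Book half a day now and another for repeats.

1. Prepare 25 to 50 µM peptide in 10 mM phosphate, pH 7.4. If you need salt, use NaF, because chloride absorbs below 200 nm. Quantify the stock by A280 if it has Trp or Tyr, or otherwise by amino acid analysis, since the powder includes counterions and water.
2. Make small vesicles of your usual composition by sonication or extrusion through 50 nm pores to minimize scattering.
3. Test lipid-to-peptide ratios of about 20, 50 and 100 in your own lab before paying for instrument time. The peptide is probably bridging vesicles, so if samples cloud, lower its concentration and mix just before measuring.
4. Scan from 190 to 260 nm in a 1 mm cell, averaging four scans and subtracting matching liposome blanks. Include peptide in buffer alone and in 50% trifluoroethanol as a helical reference. Discard data where the detector voltage exceeds its limit, often about 600 V.
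5. Look for the minimum near 198 nm giving way to minima at 208 and 222 nm. Estimate helicity only from clear samples, since aggregation flattens the bands.

If the cloudiness persists, use ATR-FTIR, which tolerates turbidity. However, peptide straight from the prep column is probably a trifluoroacetate (TFA) salt, which absorbs near 1673 cm⁻¹, inside the amide I band. Freeze-dry 1 mg three times from 5 to 10 mM HCl, then measure it with liposomes in D₂O. Helix appears near 1650 cm⁻¹ and disordered peptide near 1643 cm⁻¹, so the distinction is less convincing than by CD.

Skip the NMR, as liposome-bound peptide tumbles too slowly for useful solution spectra.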